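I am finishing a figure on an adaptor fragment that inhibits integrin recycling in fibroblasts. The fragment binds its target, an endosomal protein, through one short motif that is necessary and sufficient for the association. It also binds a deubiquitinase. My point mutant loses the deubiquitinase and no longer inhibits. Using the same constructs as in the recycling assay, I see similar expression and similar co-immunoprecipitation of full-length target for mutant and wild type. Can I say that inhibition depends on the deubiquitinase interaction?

Yes, go ahead with that interpretation, and keep the full-length pull-down as your control for target binding. That control becomes misleading when an inhibitor holds its target at two or more places, because a surviving contact can bring the target down after another has been broken. Your target binds through a single motif. Had the mutation destroyed that contact, nothing else would have kept the target on the beads, so a panel of target deletions would add nothing here.

Assemble the figure with the inputs, the target and deubiquitinase blots, your negative control and the recycling measurements. State in the legend that the binding and recycling experiments used identical constructs.

For the text, you could write, "The mutation abolished deubiquitinase binding and relieved inhibition while preserving target association, supporting a requirement for the deubiquitinase interaction." Describe the association as retained, since similar bands do not establish equal affinity. Whether the fragment depletes the enzyme or brings it to the wrong place is a separate question that this claim does not need to settle.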